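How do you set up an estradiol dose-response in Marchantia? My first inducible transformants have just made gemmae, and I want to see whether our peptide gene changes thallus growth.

Plate gemmae on half-strength Gamborg's B5 with 1% agar and 0, 0.01, 0.1, 1, 5 and 10 µM β-estradiol.

- Make a 10 mM stock in DMSO, store at −20°C, and add to cooled agar, keeping DMSO at 0.1% throughout.
- Use three or more independent lines plus wild type or empty vector, with about ten gemmae on each of three plates per dose.
- Grow at 22°C in continuous light, around 50 µmol/m²/s. Photograph on days 0, 7 and 14 for area, shape and branching.
- Check transcript after about 24 hours of induction.

Compare uninduced lines with wild type to catch leakiness. Primary transformants can be chimeric, so establish each line from one gemma and test its gemmae. If induction arrests growth, try inducing week-old thalli.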